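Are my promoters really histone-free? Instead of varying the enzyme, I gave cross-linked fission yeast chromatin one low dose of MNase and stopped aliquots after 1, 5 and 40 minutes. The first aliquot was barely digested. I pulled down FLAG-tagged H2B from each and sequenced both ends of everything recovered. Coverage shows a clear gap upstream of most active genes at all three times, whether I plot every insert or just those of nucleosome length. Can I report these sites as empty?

Best answer: Not yet. Fragile nucleosomes are cut internally even in your one-minute aliquot. A nucleosome-length filter discards their pieces, and intact particles swamp them when you plot everything.

Take only inserts under 140 bp from that aliquot and scale coverage to counts per million of those short inserts. Look for a peak inside the gap. Process the later aliquots likewise, each against its own short-insert total. A peak that fades with time supports a fragile particle. This approach rests mainly on concentration series, so check that the fading repeats across replicates.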